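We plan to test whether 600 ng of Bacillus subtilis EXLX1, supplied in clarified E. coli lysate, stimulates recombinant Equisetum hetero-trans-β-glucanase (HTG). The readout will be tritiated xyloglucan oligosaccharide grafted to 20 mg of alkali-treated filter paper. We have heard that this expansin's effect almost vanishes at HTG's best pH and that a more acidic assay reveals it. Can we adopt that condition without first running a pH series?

Set the complete reaction to pH 4.5. You need no preliminary series, because the pattern is established for these proteins, this lysate and paper.

To see what to calculate, write the control counts as C = B + H × L. Here B is background, H is the signal from HTG alone, and L represents the effects of lysate and other additives. Expansin contributes a factor S, giving E = B + H × L × S. This step assumes that L is equal in both tubes, which is why you use matched empty-vector lysate and put bovine serum albumin in every reaction. A buffer control would leave the lysate effect in your answer.

Estimate B from inactive-HTG blanks and rearrange:

S = (E − B) / (C − B).

H cancels, so maximising HTG's own activity does not maximise the ratio. At its optimum of 5.5, S lies near 1 even with good expansin. S is moderately raised at pH 6–6.8 and highest at 4.5. That dependence is observed rather than derived, and its cause is unknown.

Go ahead at pH 4.5 in triplicate, and conclude that expansin stimulates HTG when S reproducibly exceeds 1.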